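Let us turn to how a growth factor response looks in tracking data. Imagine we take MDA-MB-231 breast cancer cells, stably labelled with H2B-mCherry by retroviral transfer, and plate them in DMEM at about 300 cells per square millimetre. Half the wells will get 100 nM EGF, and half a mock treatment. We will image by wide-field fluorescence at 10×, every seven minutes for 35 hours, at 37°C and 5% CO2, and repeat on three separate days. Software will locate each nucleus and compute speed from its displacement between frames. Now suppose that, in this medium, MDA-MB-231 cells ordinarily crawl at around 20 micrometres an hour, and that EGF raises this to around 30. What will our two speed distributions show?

Let's convert the speeds into what the camera sees. In seven minutes, a cell moves about 2.3 µm at 20 µm an hour and 3.5 µm at 30. If we ended up with a wrong answer despite healthy mock wells, we would suspect the step from images to displacements, which both conditions share.

Could position noise swamp those steps? At 10×, pixels are roughly 0.65 to 1.3 µm, and a bright nucleus spans many of them, so we might locate its centre to about 0.3 µm per axis. Adding that error in quadrature turns 20 and 30 into roughly 20.6 and 30.4. We would need errors of a micrometre or more to compress the difference appreciably, which is unlikely with well-focused H2B and a stable stage.

Could the software link the wrong nuclei? At 300 cells per square millimetre, randomly placed nearest neighbours are about 29 µm apart, or about 20 µm after a doubling. That is still several times either step. Divisions and close encounters will spoil occasional links, but should hardly move the medians. Cells also tend to hold their direction for longer than seven minutes, so we lose little path length between frames.

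We should therefore see two broad, overlapping distributions, probably with tails towards high speeds, centred near 20 µm an hour for mock and 30 for EGF. The tracking should recover the roughly 1.5-fold increase, with at most slight compression from noise.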